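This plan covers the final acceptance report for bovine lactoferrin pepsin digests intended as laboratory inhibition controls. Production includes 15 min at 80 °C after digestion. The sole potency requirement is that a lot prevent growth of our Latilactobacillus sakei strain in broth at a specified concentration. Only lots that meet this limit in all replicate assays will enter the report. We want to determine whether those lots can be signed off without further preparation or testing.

The natural first move is to verify the assay controls and accept each qualifying lot, and we will do exactly that. We will confirm the tested concentration, growth in untreated wells and in the enzyme and salt blank, and no growth in sterile broth. Each valid lot will be recorded as a pass.

The heating step would matter if we were rejecting lots or estimating the best achievable potency. For at least one L. sakei strain, stopping this digest with heat leaves it roughly twentyfold less potent than gradually adding 1 M NaOH to pH 8.0. A rejected heat-stopped digest should therefore be remade with the pH stop and tested again.

Here, every lot under review meets the requirement in its heated form, and the outcome is simply pass or fail. A more potent version would also pass, so remaking it would consume protein and time without changing the decision. We will record the stopping procedure with the results and sign off all qualifying lots whose controls are valid.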